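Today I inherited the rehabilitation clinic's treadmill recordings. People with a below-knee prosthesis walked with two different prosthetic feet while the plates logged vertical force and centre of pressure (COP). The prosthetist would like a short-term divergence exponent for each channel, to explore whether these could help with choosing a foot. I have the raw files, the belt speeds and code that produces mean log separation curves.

I first need to decide where to measure the slopes. Using one stride everywhere is tempting, but even in healthy walkers that overshoots the vertical force bend, at around 0.5–0.75 stride, and stops short of the mediolateral COP bend, at around 1.5–2. Could I use each waveform's period instead? No, because anteroposterior COP recurs every step and still flattens last. Drift along the belt might explain that, though it is untested.

I cannot assume those timings hold with a prosthesis, so I will take equal stride counts and plot long curves before fitting anything. Once each has levelled, I will set R = max(y) − y(0). My regression will begin when y first passes y(0) + 0.1R and end when it first passes y(0) + 0.9R.

If the overlays show that I am mostly fitting a drawn-out tail, the rule does not suit that signal. I will also try 15–85% and another curve length, since wiggles can move the crossings. Finally, I will test belt speed as a covariate and supply ordinary stride fits for comparison with published work.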